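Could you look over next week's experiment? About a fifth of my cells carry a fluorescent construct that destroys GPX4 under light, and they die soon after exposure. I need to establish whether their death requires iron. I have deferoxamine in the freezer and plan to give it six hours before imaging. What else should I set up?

Order 2,2′-bipyridyl and make that your main test. It passes through membranes, whereas deferoxamine mostly stays outside. Even with your six-hour head start, deferoxamine may shield only the surrounding cells, tempting you to call the carriers' death iron independent.

First, check in the dark that your cells tolerate 100 µM bipyridyl, diluted 1:1000 from a 100 mM DMSO stock. Cut the dose or duration if they suffer.

On imaging day, prepare four conditions: bipyridyl, 0.1% DMSO, 100 µM deferoxamine to examine spread, and 3–5 µM ferrostatin-1 to corroborate ferroptosis, since bipyridyl is not specific to iron. Start treatments roughly 30–60 minutes before exposure and do not wash them out. Photograph the carriers beforehand, as their tag will be destroyed.

Compare areas under the death curves for carriers and neighbors separately. Survival of carriers in bipyridyl points to an iron requirement, provided GPX4 still disappears and a degron-free construct shows little phototoxicity.

Experience elsewhere is mixed, so let your own wells tell you whether the two chelators really differ.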